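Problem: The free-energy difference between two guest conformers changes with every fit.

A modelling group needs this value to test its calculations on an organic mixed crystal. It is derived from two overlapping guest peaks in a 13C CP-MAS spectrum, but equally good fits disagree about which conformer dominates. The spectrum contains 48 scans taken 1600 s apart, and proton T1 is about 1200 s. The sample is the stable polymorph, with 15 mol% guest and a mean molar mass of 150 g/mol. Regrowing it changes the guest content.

Cause: The peak areas are too noisy to support ΔG = −RT ln(p2/p1), where p1 and p2 are the populations. Tighter fitting constraints only hide this, and ten thousand scans would take six months.

Remedy: Shorten T1 by milling the dry solid hard with a paramagnetic salt. A fall to roughly 1 s is possible with the polymorph retained, giving some thirty times the signal-to-noise in equal time. Do not dismiss this on the basis of a spin-diffusion estimate. That estimate depends on the square of a guessed domain radius and can be over tenfold too pessimistic.

1. Set aside some original powder and collect its diffractogram.
2. Weigh out 1.6 mol% anhydrous CuCl2, calculated as sample mass × (134.45/150) × 0.016/0.984. For 200 mg, use 2.9 mg.
3. Ball-mill the two together for 30 minutes at 30 Hz, adding no liquid.
4. Collect another diffractogram. Reject the portion if new phases or a halo appear, or if peak movements indicate a different guest content. Retry more gently with fresh powder.
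5. Run saturation recovery on a logarithmic grid around 1 s, covering 0.01–30 s, with several far longer waits to catch undoped regions. Persistent slow recovery calls for more milling or copper, followed by fresh structure and linewidth checks.
6. Collect tens of thousands of scans at 1.3 times the measured T1, then refit.
7. Test the populations independently, for example against occupancies from an undoped single crystal. Matching powder patterns do not prove that the ratio survived.
8. Calculate ΔG only if the conformers are at equilibrium, and include any disagreement between methods in its uncertainty.

Limits: Evidence is confined to one stable solid, and the contributions of copper and grinding have not been separated. Treatment may alter solvates, metastable phases, copper-reactive compounds or solids that amorphize readily.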